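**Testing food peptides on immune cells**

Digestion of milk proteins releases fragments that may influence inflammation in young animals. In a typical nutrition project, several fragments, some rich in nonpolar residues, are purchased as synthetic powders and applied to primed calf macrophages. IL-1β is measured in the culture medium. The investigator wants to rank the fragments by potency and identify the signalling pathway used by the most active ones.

A fair ranking requires that every fragment be dissolved. In water, those with strongly positive mean hydropathy may remain as microparticles. They then deliver less dissolved peptide than intended, and may provoke NLRP3-dependent IL-1β release simply by being engulfed.

Dissolve such powders directly in neat DMSO at 1 mM, because adding DMSO to an existing suspension is unreliable. Prepare 100× doses in DMSO, dilute them 1:50 in serum-free medium and mix 1:1 with the medium on the cells. Match all wells at 1% DMSO and confirm tolerance. Measure IL-1β and LDH after three hours across 0.1–10 µM, sampling well at 1 µM and below, and work on the rising part of each curve.

Before assigning a pathway, inspect the dilutions for particles at 200× against vehicle. If the NLRP3 inhibitor MCC950 blocks only particulate preparations, suspect an artefact.

This practice derives from candidalysin, and findings differ between laboratories. Compare both solvents in the calf cells, remembering that water remains suitable for fragments that demonstrably dissolve in it.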